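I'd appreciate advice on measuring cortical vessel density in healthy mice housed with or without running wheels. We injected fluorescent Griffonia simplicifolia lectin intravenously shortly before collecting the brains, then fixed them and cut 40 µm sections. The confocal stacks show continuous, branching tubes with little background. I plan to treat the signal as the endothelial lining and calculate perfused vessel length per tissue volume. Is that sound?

Yes, go ahead. This lectin can label smooth muscle instead of endothelium in rat brain arterioles dissociated with Liberase TM and trypsin, although reports are mixed and you would check such digests with a CD31 co-stain. You have intact mouse vessels labelled from the lumen, where the endothelial reading is well established. Sample matching cortical regions, apply the same segmentation settings while blinded to housing, and skeletonize the tubes. Divide total vessel length by imaged volume, then average within each mouse before comparing the groups.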